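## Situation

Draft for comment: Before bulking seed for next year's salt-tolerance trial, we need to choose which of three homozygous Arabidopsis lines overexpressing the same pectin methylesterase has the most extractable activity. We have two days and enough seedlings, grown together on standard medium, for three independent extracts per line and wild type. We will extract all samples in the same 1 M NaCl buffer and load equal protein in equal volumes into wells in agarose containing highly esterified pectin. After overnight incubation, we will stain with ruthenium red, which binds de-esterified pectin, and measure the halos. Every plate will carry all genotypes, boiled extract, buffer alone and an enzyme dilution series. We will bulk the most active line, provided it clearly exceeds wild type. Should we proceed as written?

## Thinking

A halo reports activity when the enzyme diffuses and works under comparable conditions in every well, so let's see whether anything here would favour one line for the wrong reason.

The salt catches my eye first, because plant pectin methylesterases respond strongly to cations. But high salt is the usual way to release them from the wall, every genotype gets the same buffer and volume, and the salt will spread into the gel overnight. It could shift absolute activity, but I see little reason for it to reorder lines expressing the same enzyme.

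What about the substrate? Isoforms differ in their preferred esterification level and in how readily they move through pectin, which would matter if we were comparing different enzymes. Here the added enzyme is identical, and highly esterified pectin gives it plenty to work on against a pale background. Pectin carried in with the extract might stain near the well, but the boiled extract would reveal that.

Native methylesterases and their inhibitor proteins will come along too. Wild type shows us the native baseline, and if one line compensates by making more inhibitor, any resulting reduction is part of the net extractable activity we want to rank. Growing the seedlings without salt would limit a claim about tolerance, but that question belongs to next year's trial.

That leaves resolution. Halo diameter grows roughly with the logarithm of activity, so strong lines may look rather alike after a night. The dilution series on each plate tells us what a difference in diameter means and whether the response has flattened, while three independent extracts show the scatter. Having every genotype on every plate also takes care of differences in gel thickness and staining. If two lines tie within the working range, either is a reasonable choice.

None of these doubts survives the design, and I'm fairly confident it will give us a sound choice within the two days. Let's proceed as written and bulk the most active line that clearly beats wild type.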